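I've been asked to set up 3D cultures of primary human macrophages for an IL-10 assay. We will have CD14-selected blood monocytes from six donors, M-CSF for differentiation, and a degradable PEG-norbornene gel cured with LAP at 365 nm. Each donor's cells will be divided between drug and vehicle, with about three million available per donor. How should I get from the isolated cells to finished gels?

Donor variation is what everyone will ask about, but each donor supplies both arms and so acts as their own control.

The open issue is that these cells change identity during the protocol, and I can place the harshest step on either side of that change. A treatment that a precursor shrugs off may harm the cell it turns into, so the two schedules aren't necessarily equivalent.

In the THP-1 line, macrophages differentiated on plastic can survive radical photopolymerization poorly, while monocytes tolerate it and will differentiate inside the gel with 200 nM PMA over 72 hours. Sensitivity to radicals is the leading guess, with detachment injury another possibility. If M-CSF macrophages behave likewise, maturing them in dishes would waste scarce cells and might push IL-10 too low to reveal a drug effect. That is only a suspicion, since labs disagree even about THP-1, and the outcome for primary cells isn't established.

My provisional order will be to encapsulate monocytes and differentiate them afterwards, using our normal M-CSF schedule. First I'll devote one preparation to trying both orders in 20 µL gels at 5 million cells/mL, with identical curing. I'll count live and dead cells 1, 3 and 7 days after casting, and compare macrophage markers with those of the same donor's cells on plastic. If cells differentiated in the gel survive at least as well and mature properly, I'll use that order for all six donors.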